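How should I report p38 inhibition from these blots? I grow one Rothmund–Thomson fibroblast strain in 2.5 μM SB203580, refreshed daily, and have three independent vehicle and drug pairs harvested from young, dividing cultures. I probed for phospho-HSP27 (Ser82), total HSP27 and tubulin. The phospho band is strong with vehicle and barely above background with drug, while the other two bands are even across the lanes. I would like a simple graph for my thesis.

You can use the standard ratio of phosphorylated to total HSP27.

This readout causes trouble when the band persists under the drug. That can happen in Rothmund–Thomson fibroblasts even with p38 blocked, presumably because another kinase phosphorylates Ser82. In that event, you would look for loss of the upper, activated band on a total MK2 blot. Your band, however, almost disappears in the patient strain itself, on your actual dosing schedule. There is no substantial residual signal hiding the inhibition, and the steady total HSP27 shows that the protein has not simply been lost.

Work from the images you already have.

1. Choose unsaturated exposures within the linear range of detection, keeping each vehicle and drug pair on the same membrane.
2. Measure the phospho-HSP27 and total HSP27 bands with consistent boxes, and subtract local background.
3. Calculate R = phospho-HSP27/total HSP27 for every sample. If the antibodies were used on separate gels, first divide each signal by its own tubulin signal.
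4. Calculate the fraction remaining for each pair as R(drug)/R(vehicle). The percentage reduction is 100 × (1 − fraction remaining).
5. Plot all three fractions as individual points with their mean, and draw a reference line at 1 for vehicle. If a treated band is too faint to measure reliably, label it as below the quantification limit.
6. Put a representative blot beside the graph, and give the strain, passage, dose, feeding schedule and time since the last dose in the legend.

Describe the result as reduced HSP27 Ser82 phosphorylation, consistent with effective p38 inhibition. The percentage refers to that phosphorylation site, so avoid presenting it as an exact percentage of kinase activity. You do not need another blot to support this conclusion for this strain.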